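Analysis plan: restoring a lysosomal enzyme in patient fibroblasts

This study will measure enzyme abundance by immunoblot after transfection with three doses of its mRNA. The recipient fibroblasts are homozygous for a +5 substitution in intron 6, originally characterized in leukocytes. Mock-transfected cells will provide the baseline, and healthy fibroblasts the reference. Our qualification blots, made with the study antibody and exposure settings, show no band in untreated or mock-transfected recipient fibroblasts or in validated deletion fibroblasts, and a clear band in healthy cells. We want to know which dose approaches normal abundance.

The mock-transfected patient cells will serve as the negative control, and we expect their lanes to be blank. An allele that weakens a splice donor can leave unexpected protein when its absence has been shown only in another cell type. Here absence has already been verified in the recipient fibroblasts, beside a deletion and with the same antibody. No further null line or correction for residual enzyme is needed.

Each membrane will carry equal protein amounts from healthy cells, mock-transfected patient cells and all three dose groups. Using exposures within the linear range, we will subtract local background from each enzyme band and divide by the lane's total protein signal. Restoration will be calculated as 100 times the normalized treated signal divided by the normalized healthy signal on that membrane.

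A band of the expected size in treated cells will be attributed to the delivered mRNA. We will report the mean and spread across independent transfections, and select the dose closest to the healthy level. Enzyme activity will require a separate assay.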